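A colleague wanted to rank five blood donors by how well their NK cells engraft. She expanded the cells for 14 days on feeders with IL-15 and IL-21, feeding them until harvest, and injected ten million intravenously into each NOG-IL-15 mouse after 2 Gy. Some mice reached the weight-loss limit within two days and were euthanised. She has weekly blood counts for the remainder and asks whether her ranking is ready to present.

Early losses like these can arise because NK cells harvested straight from cytokines arrive activated. They release interferon-gamma, and mice lose weight within 24–48 hours, although the causal link is unproven. Severity varies by donor, so her groups may have lost animals selectively, biasing the ranking. Irradiation worsens the reaction, and 2 Gy is probably excessive for this strain.

She should repeat the experiment with rested cells. On day 12, she should wash every culture and reseed it without any cytokines, including IL-15, then recount viable cells and inject on day 14. Growing a surplus covers any fall in numbers. This rest can prevent the weight loss without reducing engraftment. She should also lower the dose to 0.9 Gy, given on day 10 and confirmed on her irradiator.

Evidence is limited and results differ between laboratories, so she should first pilot each donor beside irradiation-only controls, weighing before irradiation, at injection and daily. If the cells still cause weight loss, she can extend the rest towards four days, provided viability holds.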